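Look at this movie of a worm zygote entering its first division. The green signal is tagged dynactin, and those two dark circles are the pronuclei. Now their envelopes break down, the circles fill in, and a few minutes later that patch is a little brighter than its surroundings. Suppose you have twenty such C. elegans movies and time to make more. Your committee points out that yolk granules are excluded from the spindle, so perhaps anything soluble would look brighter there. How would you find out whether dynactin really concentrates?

You need a second molecule that shows what passive entry looks like, and you should choose its chemistry before its size. Many of you will suggest dextran, since we use it to test nuclear permeability. In this embryo, however, dextran gathers in the spindle region once the envelope opens. Different sizes gather almost together, so shopping for another size is unlikely to rescue you. Nor should you assume it just reveals yolk-free space, because free fluorescent proteins and polyethylene glycol, or PEG, do not gather there.

Think about the arithmetic. Imagine that your protein rises one and a half times, and your reference does too. Divide, and you get one. You have just erased a real effect, and dynein and its regulators have signals of roughly that size.

So begin with nonreactive PEG carrying a red dye. It must be large enough to stay out of intact pronuclei. PEG is bulky for its mass, making 20 to 40 kilodaltons a reasonable guess for mimicking a 70 kilodalton protein. Inject the gonad and allow at least three hours.

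First film the tracer by itself, because this difference between polymers is unexplained and rests on little evidence. Spindle over cytoplasm should begin low and level off near one. Check that final level against free GFP in separate embryos. If your tracer goes clearly higher, replace the dye or the polymer.

Now film it with dynactin. Line up the movies on tracer entry, mask the centrosomes, and measure mean spindle brightness. Divide each channel by its own embryo mean from before pronuclear growth, or use concurrent cytoplasm for both if you started late. Call that N, and plot both curves. After PEG flattens, dynactin's N divided by PEG's N gives the enrichment, E.

Show N and E together, since this correction has not been formally validated, and recheck the tracer if they differ much. An E above one answers your committee. Whether dynactin binds something specific remains open.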